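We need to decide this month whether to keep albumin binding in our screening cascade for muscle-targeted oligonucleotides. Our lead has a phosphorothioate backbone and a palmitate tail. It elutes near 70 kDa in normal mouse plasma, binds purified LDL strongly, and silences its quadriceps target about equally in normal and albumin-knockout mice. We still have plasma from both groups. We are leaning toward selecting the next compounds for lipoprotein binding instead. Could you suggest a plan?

Find out what carries the lead in the knockouts before changing the screen. Your proposal assumes that lipoproteins took over, yet the drug may still be on a protein of 60–80 kDa. Histidine-rich glycoprotein (HRG) is a plausible substitute because it grips the oligonucleotide itself at low-nanomolar concentrations. You could end up optimizing binding to particles that carry very little drug.

1. Broaden the affinity panel, which is the step most likely to change your decision. Test HRG and transferrin along with albumin, HDL and LDL, by fluorescence polarization at 2 nM probe. Include the unconjugated sequence to reveal binding that needs no palmitate.
2. Convert each affinity into a weight, w = C/Kd, using the molar concentration of sites. The approximate fraction carried at trace levels is w/(1 + Σw). LDL particles are so scarce that strong binding can still yield a small fraction.
3. Recalculate without albumin, using protein levels from your knockout plasma, as many will be about twice normal. Group the fractions by expected elution position.
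4. Fractionate both stored plasmas with labeled lead, running probe alone and the unconjugated sequence as controls. Titrate both for overall affinity. Repeat at your therapeutic concentration, which could saturate HRG, and remember that columns can miss fleeting complexes.
5. Assign the carrier through selective depletion and add-back. Do this in normal plasma too, since a 70 kDa position does not prove albumin binding.
6. Examine delivery separately by testing muscle potency without caveolin-1 or FcRn. Losing caveolin-1 may cost severalfold in potency, while the case for FcRn is weaker.

Keep the albumin assay meanwhile. Equal silencing shows that the mice can manage without albumin, although it may still do most of the carrying when present. The evidence behind these expectations is narrow and HRG has not been confirmed, so let your own fractionation and depletion results decide the screen.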